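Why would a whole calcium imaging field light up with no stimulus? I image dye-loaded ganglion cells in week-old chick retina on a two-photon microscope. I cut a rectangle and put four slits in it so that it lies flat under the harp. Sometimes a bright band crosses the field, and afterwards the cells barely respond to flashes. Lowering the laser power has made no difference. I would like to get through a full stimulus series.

That sounds like spreading depression, a depolarising wave that moves a few millimetres per minute and leaves responses suppressed. Bird retina starts these waves after minor injury, particularly at corners, and your slit rectangle has plenty. Since the trigger can lie far outside the imaged field, adjusting the laser would not remove it.

Drop the slits and get flatness by using less tissue. Dissect under infrared in oxygenated, high-magnesium Ringer, and flatten the slab on filter paper before peeling away the outer coats. From a region that has never creased, take a rounded piece 2–3 mm wide, or smaller if a crease is close. Leave no points on the rim, since these can trigger waves even with extra magnesium. Draw the orientation, pare away any gripped edge smoothly, and lower the harp very gently. Image in normal magnesium.

This advice comes from practical experience with electrode arrays, without a controlled comparison of shapes, but the tissue is equally vulnerable under a microscope. If another wave comes, trace it back at low magnification and look for a corner, fold or pressure mark.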